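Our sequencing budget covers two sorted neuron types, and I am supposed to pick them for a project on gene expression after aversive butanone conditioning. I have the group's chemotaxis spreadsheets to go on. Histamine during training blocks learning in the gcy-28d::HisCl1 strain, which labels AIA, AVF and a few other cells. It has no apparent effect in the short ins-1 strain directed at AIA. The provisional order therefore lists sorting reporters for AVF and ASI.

This order drops AIA on a possible false negative. Other neurons may compensate for it, or the restricted driver may silence it poorly. Before spending the budget, I will knock down HisCl1 in AIA within the gcy-28d strain, injecting equal concentrations of sense and antisense plasmids under long ins-1. Matching unc-4 constructs will test AVF. Targeting GFP with both promoters will check specificity, though faint ASI labeling makes that cell uncertain. If sparing AIA brings learning back on histamine, AIA earns a sequencing slot as one member of the circuit.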